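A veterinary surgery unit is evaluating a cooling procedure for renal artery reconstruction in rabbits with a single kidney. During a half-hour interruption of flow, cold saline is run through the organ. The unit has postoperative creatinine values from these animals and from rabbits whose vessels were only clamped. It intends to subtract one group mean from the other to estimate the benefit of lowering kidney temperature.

Write mean day 1 creatinine after clamping as C. A flushed kidney also undergoes vessel repair, contributing R, and exposure to fluid f at temperature T, contributing F(f,T). Its mean is therefore:

Y(f,T) = C + R + F(f,T).

The proposed subtraction gives R + F, which cannot isolate cooling. Nor must F be negative. In rats, brief warm clamping is mild, and cold saline can worsen and prolong injury.

Each unknown dictates a comparison, with ischemia time fixed:

1. Repair without flushing, minus clamping, estimates R. Shams establish normal values.
2. Y(saline,4 °C) − Y(HTK,4 °C) cancels C and R, isolating fluid choice. HTK is a preservation solution. Expect this contrast to be positive and to matter most.
3. Y(f,15 °C) − Y(f,4 °C) isolates temperature. Expect roughly zero for saline and a positive value for HTK.

Thus HTK at 4 °C is the starting choice. These expectations come from limited rat evidence, with mixed results across labs. Check them in rabbits using two-sided tests, following creatinine and necrosis through day 5.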